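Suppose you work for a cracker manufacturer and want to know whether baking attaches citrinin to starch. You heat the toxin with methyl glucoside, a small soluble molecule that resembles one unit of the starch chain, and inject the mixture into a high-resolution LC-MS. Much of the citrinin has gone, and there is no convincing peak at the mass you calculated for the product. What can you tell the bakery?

You cannot yet tell them anything about binding. That stand-in has served for other mycotoxins, but it can consume citrinin while producing at most traces of identifiable conjugates. Nobody knows why. Real starch can form conjugates even when the stand-in shows none.

So repeat the experiment with starch. Dry 200 µg of citrinin onto 100 mg, and heat it uncovered at 140 °C for an hour. The polymer is too large for your analysis, so add 2 mL water and 100 µL heat-stable α-amylase, and give it thirty minutes at 95 °C. Clean up with acetonitrile, dilute and inject.

Now, which mass do you extract? Most of you would add glucose and subtract water. That ester can be around a hundred times weaker than the main product. Take away carbon dioxide too, and you reach 369.154 in positive mode, or 531.207 with a second glucose.

These structures rest on limited mass spectral evidence, so run each ingredient alone as a control and look for the citrinin-derived fragment at 207.102.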